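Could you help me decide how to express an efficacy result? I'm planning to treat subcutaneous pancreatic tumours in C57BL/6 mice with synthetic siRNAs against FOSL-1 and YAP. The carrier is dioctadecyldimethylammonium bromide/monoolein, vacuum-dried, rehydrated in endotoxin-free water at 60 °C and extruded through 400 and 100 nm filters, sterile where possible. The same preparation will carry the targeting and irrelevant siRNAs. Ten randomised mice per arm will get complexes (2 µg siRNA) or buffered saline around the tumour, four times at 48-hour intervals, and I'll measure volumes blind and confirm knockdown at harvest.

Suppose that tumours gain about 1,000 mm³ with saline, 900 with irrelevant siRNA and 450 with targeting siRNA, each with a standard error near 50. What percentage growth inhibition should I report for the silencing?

Report 50% growth inhibition relative to the irrelevant siRNA, calculated from the volume gains as 1 − 450/900. Propagating your standard errors gives an uncertainty of about 6 percentage points, or a rough 95% confidence interval of 37% to 63%.

The irrelevant siRNA arm is the right denominator because those mice receive the same lipid, RNA dose and injections. The comparison with saline gives 55%, which describes the whole formulation, including anything the carrier does. You can give that as a secondary figure.

One might wonder whether the cationic lipid, or a trace of endotoxin from a preparation that is not fully sterile, could slow the tumours by provoking local inflammation. To explain your result, it would have to act much more strongly in the targeting arm, yet both siRNA arms use the same preparation. Your data also show that any such shared effect is small. Irrelevant siRNA differs from saline by only 100 mm³, with a standard error of about 70, whereas the targeting siRNAs remove a further 450 mm³, more than six times that error.

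With knockdown confirmed at harvest, you could write: "Combined FOSL-1 and YAP siRNA reduced tumour volume gain by 50% compared with irrelevant siRNA in the same carrier (450 ± 50 versus 900 ± 50 mm³, mean ± SEM, ten mice per group)."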